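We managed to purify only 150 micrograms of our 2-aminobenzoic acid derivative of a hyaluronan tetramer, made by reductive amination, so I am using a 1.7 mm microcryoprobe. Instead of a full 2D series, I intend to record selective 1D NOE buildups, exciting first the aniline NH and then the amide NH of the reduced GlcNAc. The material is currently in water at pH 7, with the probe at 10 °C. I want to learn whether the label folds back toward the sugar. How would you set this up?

A selectively excited NH can build up an NOE only until it exchanges into the water, so pH governs both your curves. Ordinary rate estimates would send you to pH 7.5 or 8 and warn you off anything above 9. For this linker, however, aim provisionally at 9.4. The amide can still deliver NOEs there, and acid-catalyzed exchange of the aniline proton is probably much slower.

First, take ordinary proton spectra at 10 °C in 95% H2O and 5% D2O, at pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10. You can reuse one sample, adjusting it in a vial between runs. Do cover the whole series, since 9.4 is known for only one molecule and your temperature and buffer may displace it.

Second, note the height and width of both target peaks. An exchange rate k contributes about k/π hertz of broadening. Record the buildups where the worse peak is at its best.

Third, obtain proton and carbon shifts at that setting and at pH 6. If they scarcely move, any folding you detect probably holds at pH 7 too. Otherwise, report it for alkaline conditions only.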